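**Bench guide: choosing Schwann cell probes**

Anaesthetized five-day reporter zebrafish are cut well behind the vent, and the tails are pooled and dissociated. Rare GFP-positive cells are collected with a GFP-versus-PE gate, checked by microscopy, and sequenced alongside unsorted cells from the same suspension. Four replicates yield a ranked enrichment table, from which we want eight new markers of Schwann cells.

A shortlist that hastily skipped the top hits as digestive contamination would lose good candidates. That concern belongs to whole-larva sorts, where stray pancreatic cells supply abundant, exclusive transcripts that can outrank genuine markers. Tails cut behind the vent contain no digestive organs, so proceed normally.

1. **Confirm enrichment of known Schwann cell genes**, because this verifies the sort.
2. **Flag likely stress responses**, because dissociation induces them.
3. **Take the eight highest new candidates**, because enrichment is a sound guide here.
4. **Stain intact larvae by in situ hybridization**, because markers need anatomical confirmation.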